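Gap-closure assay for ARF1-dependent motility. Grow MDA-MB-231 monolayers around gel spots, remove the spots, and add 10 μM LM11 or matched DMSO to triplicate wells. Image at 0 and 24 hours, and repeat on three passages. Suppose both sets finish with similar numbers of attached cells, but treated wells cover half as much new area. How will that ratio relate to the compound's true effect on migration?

Let's follow a cell from the edge of the spot to our final number. It can crawl inward, stay put, divide, or die and float away, and any of these affects the area covered.

Could LM11 simply be killing cells? To halve the advance through cell loss or arrested division, it would have to leave a noticeably thinner monolayer. We finish with similar attached numbers, so neither is a plausible main cause. A small loss confined to the edge could escape that count, but nothing here suggests one. Division contributes some coverage in both groups, which if anything dilutes the effect on migration.

Next, our crawling cell becomes covered area, and we can only record its movement while there is empty space. In a circular gap, each step inward also gains less area than the last. If controls cover 60% of the gap and treated cells cover 30%, the edges have advanced roughly 37% and 16% of the radius. That gives a distance ratio of 0.44 against our area ratio of 0.50, a small correction. The distortion becomes large only as controls approach full closure, which we can see directly in the 24-hour images.

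So we can take the ratio as a fair, slightly conservative measure of the effect: 10 μM LM11 roughly halves migration into the gap, and toxicity is an unlikely explanation. If the controls have already closed, we should treat 50% inhibition as a minimum and image earlier.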